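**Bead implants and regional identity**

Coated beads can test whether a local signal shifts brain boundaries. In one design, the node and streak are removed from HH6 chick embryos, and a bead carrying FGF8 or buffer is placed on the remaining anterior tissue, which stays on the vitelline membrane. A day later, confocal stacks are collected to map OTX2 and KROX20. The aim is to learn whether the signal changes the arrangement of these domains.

Such maps are interpretable only if the tissue keeps its orientation. When the excision slot stays open in a loosely confined explant, the neural plate halves fold separately, collide in front and push backwards into the gap. OTX2 can then lie behind KROX20 with either bead. Confocal imaging records this displacement faithfully but cannot distinguish it from altered fate.

Prepare both groups identically in filter-paper culture. Clear away yolk and saline, then bring the cut edges into contact with an eyelash knife. With a soldering iron at about 250°C, burn a complete ring of small spots in the membrane close to the explant. A distant or partial ring leaves room for spreading. Place the bead, check that the edges still meet, note the axis and incubate for about 24 hours.

Buffer controls should heal with OTX2 in front. Co-stain for CHORDIN and treat positives separately. Because the evidence consists of example movies and stains, find the burn distance in pilots, and film any reversal before crediting it to FGF8.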